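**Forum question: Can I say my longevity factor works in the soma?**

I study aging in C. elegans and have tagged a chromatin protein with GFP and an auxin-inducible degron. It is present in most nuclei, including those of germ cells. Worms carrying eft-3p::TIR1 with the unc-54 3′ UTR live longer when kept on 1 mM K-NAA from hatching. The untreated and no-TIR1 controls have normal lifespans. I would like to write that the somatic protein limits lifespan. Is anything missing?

**Best answer:** Yes, you need to look at the germ cells. Although designed for the soma, that driver can strongly deplete germline protein under auxin, and germline changes can alter lifespan. Your controls cannot separate these explanations. The evidence comes from one target under long treatment, and other labs' results are mixed, so check yours.

Using your own dose, duration and stage, find the gonad's middle plane with an independent germline marker and average GFP over about three distal regions. The fraction remaining is (test − background)/(reference − background). Background animals carry the driver and marker without the tag, and reference animals carry the tag without TIR1. Measure every driver with and without auxin.

Then compare lifespans using germline sun-1p::TIR1 and single-tissue drivers such as intestinal ges-1p::TIR1. Cross-check with germline-restricted versus whole-animal RNAi.

Claim somatic action if somatic depletion extends life while germline protein is preserved. A negative sun-1p result adds support, provided its germline depletion is at least as deep as with eft-3p. For now, report the site as unresolved.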